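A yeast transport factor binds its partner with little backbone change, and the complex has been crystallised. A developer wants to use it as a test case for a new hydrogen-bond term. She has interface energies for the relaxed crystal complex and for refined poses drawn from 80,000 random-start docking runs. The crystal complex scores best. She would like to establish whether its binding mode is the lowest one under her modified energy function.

Each decoy records a minimum near its starting placement. The best decoy energy is therefore only an upper bound on the best non-native energy. A native that beats this bound can still lose to an unvisited funnel. Polishing known clusters or splitting the run cannot reveal that funnel.

Tightening the bound requires travel between basins. A Monte Carlo move uphill by ΔE is accepted with probability exp(−ΔE/kT), so cold searches stick, while hot ones escape but rarely stay bound. Replica exchange combines them by swapping poses between temperatures with probability min(1, exp[(1/kT₁ − 1/kT₂)(E₁ − E₂)]).

She should therefore run four independent low-resolution, rigid-body simulations, each with three temperatures spanning mostly bound to mostly unbound, and restrain the partners from drifting away. Since coarse scores rank poorly, she should refine every saved pose except those from the hottest level or with interchain scores above +10, treating the native identically.

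A clearly deeper rival means failure. Repeated rebinding, agreement between runs and a clearly lowest native justify a pass, which stays provisional because coarse scoring can still hide minima.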